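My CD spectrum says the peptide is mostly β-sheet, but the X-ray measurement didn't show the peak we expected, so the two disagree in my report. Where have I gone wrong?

You may not have gone wrong at all. CD reports local backbone conformation, while the 4.7 Å X-ray peak needs many regularly stacked strands in the beam.

1. The sample may be too dilute, which is likeliest. CD works at 0.1 mg/mL, whereas solution WAXS often needs 10 mg/mL or more.
2. Aggregates may have settled out of the beam. Measuring a wet pellet addresses both problems.
3. The sheets may be too small or disordered to diffract clearly.
4. Some β-sheet fibrils pack in a way that gives no 4.7 Å peak. Look for one near 6 Å instead, possibly from sheet stacking.
5. The CD fit may overestimate β-sheet, especially in cloudy samples. FTIR showing a band near 1625 cm⁻¹ would support the assignment.

Check that your scan covered q = 1.34 Å⁻¹. For now, write that "CD indicates β-sheet structure. The 4.7 Å reflection was not observed under these conditions, which does not exclude β-sheets."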